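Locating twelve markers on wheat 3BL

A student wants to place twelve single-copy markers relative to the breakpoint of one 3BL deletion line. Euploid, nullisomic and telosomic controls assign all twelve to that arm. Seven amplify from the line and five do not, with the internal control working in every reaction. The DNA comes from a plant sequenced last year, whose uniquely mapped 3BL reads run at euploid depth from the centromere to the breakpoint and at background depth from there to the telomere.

The rule for placement follows from what a broken chromosome keeps.

1. Let position along the arm run from 0 at the centromere to 1 at the telomere. A marker lies at x, and the break occurs at b.

2. The piece beyond b has no centromere and is normally lost during cell division. The line then carries only the interval from 0 to b.

3. A working, chromosome-specific assay is positive when its target is present. For a simple terminal deletion, presence therefore means x < b, and absence means x > b.

4. Occasionally a distal segment F becomes reattached and escapes notice under banding, as in wheat 4AL-13. Presence then means either that x < b or that x lies in F. One positive result cannot distinguish these possibilities.

5. A truly proximal marker also survives every more distal break, whereas a marker in F is lost from independent lines broken between b and its position. A line known only from cytology thus needs at least two less deleted companions, one broken just beyond it, and a proximal call requires all to be positive. Their order must also come from marker patterns, because published fraction lengths are provisional.

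6. The purpose of those companions is to reveal what the boundary line contains. Here that has been measured directly in the plant supplying the DNA. A retained segment would appear as an island of read depth beyond the break, and depth stays at background all the way to the telomere. F is empty at the resolution of the sequencing.

7. With F empty, step 4 reduces to step 3, and this one line suffices. The arm controls establish that the targets belong to 3BL, and the internal control excludes failed reactions as the source of the negatives.

The student should report the seven positive markers as proximal to the breakpoint and the five negative markers as distal.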